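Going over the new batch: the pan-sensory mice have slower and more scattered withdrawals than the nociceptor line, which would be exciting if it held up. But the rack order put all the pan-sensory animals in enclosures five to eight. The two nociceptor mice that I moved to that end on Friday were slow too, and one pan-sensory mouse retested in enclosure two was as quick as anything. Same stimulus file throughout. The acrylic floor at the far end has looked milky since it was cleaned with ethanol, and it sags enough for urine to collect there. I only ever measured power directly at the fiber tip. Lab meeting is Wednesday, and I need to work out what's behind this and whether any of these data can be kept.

The damaged floor is very probably behind this, because the slowness follows the enclosure in both lines. Ethanol crazes acrylic, and the haze and pooled urine scatter light, so the paw gets a weaker, more variable stimulus. Sagging also changes the distance to the fiber. Less likely contributors are wet or cold paws, a draft at that end, or the cable bending as you reach it.

Before Wednesday, I would do the following:

- Photograph the floor and measure power through it at paw height in all eight enclosures, both dry and wet, before replacing anything. Check the spot on paper too, since a large sensor can collect scattered light and miss a drop in irradiance.
- Measure at the fiber tip at both ends of the rack. A drop there implicates the cable or connector.
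- Replace the floor with well-supported glass or new acrylic, and match irradiance across positions to within about 10%. Dry it between animals, and clean acrylic with mild detergent and an acrylic-safe disinfectant.
- Retest both lines at both ends in balanced order, scoring blind. If the far end is still slow with matched light, check temperature and drafts. If you can't get a floor in time, run everyone in enclosures one to four.

You can keep the nociceptor data from one to four if those positions measure well, along with sessions from before the cleaning if the floor was sound then. This batch's comparison between lines can't be rescued, because genotype and position are almost completely confounded, and three moved mice are too few to correct for it. Don't rescale latencies by transmission either, as the relationship is nonlinear and the puddles varied. Archive the far-end trials, flagged by enclosure for both lines.

At lab meeting, plot latency by enclosure, colored by line, with the three moved mice highlighted. Present it as a likely rig artifact, with any real difference between lines still to be tested. Once the rig is sound, test that with both brief pulses and a slow ramp of light, comparing each mouse's latency spread as well as its median, since pulses alone may understate a difference.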